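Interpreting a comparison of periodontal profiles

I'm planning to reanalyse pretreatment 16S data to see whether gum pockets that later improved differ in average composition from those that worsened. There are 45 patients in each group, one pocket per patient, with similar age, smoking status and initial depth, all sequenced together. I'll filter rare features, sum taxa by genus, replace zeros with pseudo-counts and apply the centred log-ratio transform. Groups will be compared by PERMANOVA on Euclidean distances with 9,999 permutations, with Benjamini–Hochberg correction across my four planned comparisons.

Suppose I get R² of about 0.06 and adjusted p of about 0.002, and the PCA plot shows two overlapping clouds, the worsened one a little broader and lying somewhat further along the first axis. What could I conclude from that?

The broader worsened cloud makes me wonder whether PERMANOVA is responding to spread instead of location. That is mainly a danger when group sizes differ, particularly when the smaller group is more variable. With 45 in each, the test is fairly robust to modest differences in dispersion. On Euclidean distances, the between-group sum of squares also directly measures the separation of the centroids. With no true shift, I'd expect R² near 1/89, or about 0.011, whereas 0.06 is over five times that and gives a pseudo-F of about 5.6. A slightly broader cloud is very unlikely to produce this, and the displacement along the first axis fits a real shift.

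I also wonder about the pseudo-counts, since they can make log-ratios depend on sequencing depth. To create this result, read depth would need to differ systematically by outcome. Joint sequencing gives me little reason to expect that, and filtering and pooling by genus reduce the number of zeros. A glance at library sizes would be enough.

So I would conclude that pockets that later worsened differed in average pretreatment genus composition from those that improved, with outcome group accounting for about 6% of the variation in log-ratio profiles. Overlapping clouds are just what I'd expect from a modest difference of that size. I'd report the spread alongside it, using a dispersion test such as PERMDISP. The result supports an association in relative composition, though it does not establish causation or show that an individual pocket's outcome can be predicted usefully.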